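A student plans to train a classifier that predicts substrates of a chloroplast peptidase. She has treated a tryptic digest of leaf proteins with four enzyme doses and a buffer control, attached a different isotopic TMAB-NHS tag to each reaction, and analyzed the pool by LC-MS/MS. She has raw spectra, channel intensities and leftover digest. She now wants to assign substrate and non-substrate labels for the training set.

**Question 1. Why should she not assign labels straight from the intensity ratios?**

Some ratios may reflect tag chemistry. Reagent impurities can iodinate Tyr and His and cyanylate Cys to a different extent with each tag. Such losses create false substrates when they occur in an enzyme channel, and false non-substrates or products when they occur in the control. Since the errors depend on residue content, a classifier could learn them as enzyme specificity. Neither channel normalization nor hydroxylamine treatment solves this.

**Question 2. How should she build the training set?**

She first searches with TMAB on Lys and N-termini and permits nontryptic C-termini. Her variable modifications are oxidized Met, cyanylated Cys (+24.995 Da), and singly or doubly iodinated Tyr and His (+125.897 or +251.793 Da). She verifies one tag per free amine, a plausible charge, and b or y assignments for most major fragments.

The decisive step is to withhold all sequences containing Cys, Tyr or His from both classes, even if that halves her data. Their unmodified forms are the depleted species, and failing to find a side product does not clear them.

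She scores the remainder as 1 − enzyme/control. Top-dose values of 60% or more mark good substrates, and 20–60% marks weak ones, given a consistent dose trend. Peptides that stay level supply the negatives, while rising products are analyzed apart.

**Question 3. How should she validate the labels and limit the model's claims?**

She replicates with shuffled tags, because true cleavage tracks dose while artifacts track the tag. The effect is not established for all batches, so she also labels equal portions of untreated digest with every tag and compares scatter between withheld and retained sequences. Readmission requires matching channels and negligible side products. Otherwise, the model must flag Cys, Tyr and His as untested, and covering them requires other evidence, such as label-free measurements.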